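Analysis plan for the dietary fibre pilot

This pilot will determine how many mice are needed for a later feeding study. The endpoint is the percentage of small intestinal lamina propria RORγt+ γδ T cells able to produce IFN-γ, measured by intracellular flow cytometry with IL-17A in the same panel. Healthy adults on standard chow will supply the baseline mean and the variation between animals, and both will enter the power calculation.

The baseline will come from IL-23-primed cells. Unprimed cultures would put it near zero, and IL-12 would understate it, mostly through missed IL-17A/IFN-γ coproducers. Either would distort the sample size.

Cultures will receive mouse IL-23 (40 ng/mL) for 3 inhibitor-free hours at 37°C, after which PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) will be added for 3.5 hours. Each animal's IFN-γ+ percentage, minus its monensin-only background, will enter the calculation. Since IL-23's advantage is thinly documented, matched IL-12 wells (20 ng/mL) will check it.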